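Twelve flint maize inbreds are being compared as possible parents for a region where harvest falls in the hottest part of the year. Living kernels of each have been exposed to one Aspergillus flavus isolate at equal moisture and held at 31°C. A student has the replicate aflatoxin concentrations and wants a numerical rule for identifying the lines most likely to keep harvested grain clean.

Toxin accumulation reflects two organisms. As a simple model, write A(i,T) = F(T) × S(i,T), where F is the fungus's output on undefended grain at temperature T, and S is the fraction that line i permits. Then:

log A(i,T) = log F(T) + log S(i,T).

Comparing lines at 31°C cancels F and reveals differences in S at that temperature only. Choosing the fungus's optimum maximises F, but need not maximise the product. At 35°C, F can remain large while a resistant line's S rises to the susceptible level.

S must therefore be assessed hot as well. Incubate all lines concurrently at 31°C and 35°C, or a locally appropriate upper temperature, with at least three replicates in each of two otherwise identical runs. Killed kernels roughly indicate F. Fit log toxin to line, temperature and their interaction, which captures changes in relative resistance.

Since grain may encounter either condition, choose lines that minimise max[mean A(i,31), mean A(i,35)]. Evidence is too sparse to predict which lines will lose resistance, so both terms must be measured.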